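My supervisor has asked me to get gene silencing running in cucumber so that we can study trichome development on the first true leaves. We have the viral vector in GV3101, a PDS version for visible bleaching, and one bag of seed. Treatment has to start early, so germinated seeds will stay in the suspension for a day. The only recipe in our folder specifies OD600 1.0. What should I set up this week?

The long exposure is what matters most here. A density suited to a quick leaf infiltration can be much too high for seeds sitting in it all day, and I could lose well over half my potential silenced plants. Overload might provoke defences, but I cannot assume that explanation is right.

I will grow the cultures with antibiotics for about 24 hours at 28°C, then resuspend them in 10 mM MES, 10 mM MgCl2 and 100 µM acetosyringone. My best guess is OD600 0.4. That guess comes from other cucurbits, so I will split the seed into replicate lots covering 0.2 to 1.0 in steps of 0.2. Every lot gets the same one-day soak and goes straight into compost. I see no reason yet to add vacuum, detergent or cysteine.

I also need empty vector at every density, or I might mistake sick, pale plants for silenced ones. After checking survival and bleaching at two and three weeks, I will keep whichever density gives the most usable plants per starting seed, then measure knockdown by RT-qPCR.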